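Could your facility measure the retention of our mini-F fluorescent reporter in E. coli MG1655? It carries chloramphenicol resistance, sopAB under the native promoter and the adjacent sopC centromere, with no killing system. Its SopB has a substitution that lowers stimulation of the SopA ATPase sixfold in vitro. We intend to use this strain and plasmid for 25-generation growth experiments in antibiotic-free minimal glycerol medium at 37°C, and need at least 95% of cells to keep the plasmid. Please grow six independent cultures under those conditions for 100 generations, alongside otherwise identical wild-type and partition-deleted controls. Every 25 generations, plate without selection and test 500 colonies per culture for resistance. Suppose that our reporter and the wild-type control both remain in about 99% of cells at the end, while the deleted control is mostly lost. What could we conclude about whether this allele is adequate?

A sixfold reduction in ATPase stimulation is a reasonable cause for concern, but partition need not fail in proportion to a rate measured in vitro. What matters for your purpose is how often a daughter cell ends up without the plasmid. That can depend on host, temperature and growth medium, partly through copy number, and you are testing the same strain under the conditions you will use.

Could retention look good even if partition were poor? A killing system could conceal losses by eliminating plasmid-free cells, but your construct has none. A high enough copy number could make random inheritance sufficient, but then the otherwise identical partition-deleted plasmid should also persist. Its disappearance shows that these cultures reveal instability and that nothing is effectively selecting for the backbone. A suppressor mutation or chromosomal integration would have to take over early in all six independent cultures to explain your result, which is very unlikely.

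The counting is also sufficient. Plating without selection lets plasmid-free cells form colonies, and testing resistance avoids confusing a dim reporter with a missing plasmid. At each time point you will have 3,000 colonies per construct, so 99% retention means about 30 sensitive colonies, compared with 150 at your limit. Sampling error is far smaller than that gap. If loss is roughly steady, 1% over 100 generations corresponds to about 0.25% over 25, and your first sampling point checks that interval directly.

The comparison would not establish that the mutant partitions exactly as well as wild type, because a modest difference between two very low loss rates could go unnoticed. Nor would it show that ATPase stimulation is unnecessary, since some remains. Your experiments depend on neither claim.

With those results, you could conclude with high confidence that the allele is adequate for 25 generations in antibiotic-free minimal glycerol at 37°C. We should run the measurement as you propose, and if it comes out that way, use the reporter unchanged.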